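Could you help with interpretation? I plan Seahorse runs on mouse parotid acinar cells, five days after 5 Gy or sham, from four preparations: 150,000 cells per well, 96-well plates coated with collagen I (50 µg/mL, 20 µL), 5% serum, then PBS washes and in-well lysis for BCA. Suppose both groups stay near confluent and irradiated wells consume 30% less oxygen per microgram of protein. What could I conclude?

We have a ratio, so let's ask whether its denominator could create the difference. BCA will detect any collagen released during lysis along with the cell protein. We added 20 µL at 50 µg/mL, which gives a ceiling of 1 µg per well. Only some will adsorb and later dissolve, and collagen gives relatively weak colour in this assay.

Against that, 150,000 protein-rich acinar cells would contain roughly tens of micrograms. They won't necessarily all attach in such a small well, so let's cautiously assume 10 µg remains. Collagen then adds at most 10%, and it adds the same amount to both groups. To manufacture a 30% deficit, irradiated wells would have to fall below about 2 µg of cell protein while sham wells kept 10 µg. That doesn't fit two nearly confluent layers.

We could also wonder about serum, since 5% contains roughly 2 mg of protein per mL. However, the change to assay medium and the PBS washes dilute it enormously, leaving a small adsorbed background common to both groups. Irradiated wells would need several extra micrograms to explain the result, and identical handling gives us no reason to expect that.

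We can therefore conclude that, five days after 5 Gy, these cultures consume about 30% less oxygen per unit of cell protein than sham cultures. Coating and residual serum are very unlikely to account for it. We should keep the claim per protein, since irradiated cells can enlarge and the change per cell may differ. Basal consumption also leaves open whether they have fewer mitochondria, impaired mitochondria or lower ATP demand, which oligomycin, FCCP and rotenone/antimycin responses would help narrow down.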